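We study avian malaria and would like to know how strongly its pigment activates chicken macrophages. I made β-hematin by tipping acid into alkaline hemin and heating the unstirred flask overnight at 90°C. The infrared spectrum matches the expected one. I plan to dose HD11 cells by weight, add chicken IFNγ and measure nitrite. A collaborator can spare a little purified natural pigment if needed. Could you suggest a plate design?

Check the powder before plating anything. Fast acidification without stirring, followed by hot annealing, favors clumped nanocrystals with a normal infrared spectrum. In a mouse macrophage line, expect such material to roughly triple IFNγ-induced nitric oxide, whereas parasite-sized crystals double it. Those magnitudes may not carry over to chickens.

1. Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy. Cu Kα (031) and (131) peaks should be about 0.3° wide at half maximum, allowing for instrument broadening.
2. If the batch fails, gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Still stirring, drip in propionic acid over 20 minutes to about pH 4. Hold unstirred at 70°C for 18 hours, then wash, dry and recheck.
3. Plate 5, 25 and 50 µg/ml with and without IFNγ. Divide 24-hour nitrite in the combined wells by the IFNγ-only value.
4. Include your collaborator's pigment at matched heme doses. It carries lipids and could outperform either synthetic batch, so you need this arm to learn whether your substitute reads high or low.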